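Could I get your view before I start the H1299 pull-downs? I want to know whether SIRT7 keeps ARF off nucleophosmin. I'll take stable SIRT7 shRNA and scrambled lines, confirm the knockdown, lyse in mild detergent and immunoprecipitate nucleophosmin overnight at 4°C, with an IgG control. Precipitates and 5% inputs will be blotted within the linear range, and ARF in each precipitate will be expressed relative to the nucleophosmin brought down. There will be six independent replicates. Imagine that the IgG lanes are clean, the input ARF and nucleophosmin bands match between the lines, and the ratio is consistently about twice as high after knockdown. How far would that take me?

More ARF could accompany nucleophosmin simply because knockdown makes more ARF available. Explaining a twofold ratio this way would require roughly a doubling of ARF in the lysate. That would be readily visible in inputs blotted within the linear range, and the inputs match. Normalising to precipitated nucleophosmin also accounts for differences in capture, while the clean IgG lanes argue against nonspecific recovery.

Complexes can also dissociate or form during an overnight incubation, so the recovered fraction need not equal the fraction bound in living cells. However, both lysates contain the same amounts of the partners and receive identical handling. Exchange is therefore more likely to blur a difference than to create a consistent twofold one.

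An off-target shRNA effect is the remaining limit on attribution, since repeated experiments with the same lines would reproduce it. Nothing here particularly suggests one, and a second hairpin or rescue with shRNA-resistant SIRT7 would settle the point.

The result would support the conclusion that SIRT7 knockdown roughly doubles the ARF recovered with nucleophosmin, independently of their abundance in the lysate. That is good evidence that SIRT7 normally restrains their association in H1299 cells. It would not yet show whether SIRT7 competes directly for binding, acts through deacetylation or works through another protein. Rescue comparing wild-type and catalytically inactive SIRT7 would be the most informative next step.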